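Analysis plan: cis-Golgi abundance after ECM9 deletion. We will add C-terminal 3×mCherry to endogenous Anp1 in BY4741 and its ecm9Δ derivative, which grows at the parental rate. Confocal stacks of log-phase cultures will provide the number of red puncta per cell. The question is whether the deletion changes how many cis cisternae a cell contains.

Marker validation will precede counting. Judging from failed constructions alone, Anp1 is hard to tag in this mutant, as is Mnn9. Both are also depleted from its purified Golgi, by one purification approach, so fewer puncta could simply mean less marker.

We will tag ANP1 and the tolerant locus SEC7 in both strains in parallel. If only mutant ANP1 fails, we will try another marker or tag. For any fusion obtained, we will compare total and punctate fluorescence between strains. We will report altered cisternal number only if a second cis marker, which is not a glycosyltransferase, agrees.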